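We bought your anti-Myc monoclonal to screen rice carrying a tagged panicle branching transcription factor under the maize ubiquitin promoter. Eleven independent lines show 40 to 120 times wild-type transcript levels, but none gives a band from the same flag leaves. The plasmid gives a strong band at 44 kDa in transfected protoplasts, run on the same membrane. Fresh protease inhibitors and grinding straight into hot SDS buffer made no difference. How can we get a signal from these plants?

Try young panicles instead of flag leaves. Even under the ubiquitin promoter, a transcription factor can be degraded in leaves yet accumulate where its native gene is most active. Your protoplast band shows that the antibody and tag work, but the high plasmid dose can mask rapid turnover. Hot SDS and protease inhibitors cannot recover protein lost before harvest.

Check where and when the native gene peaks, probably in panicles under 1 cm. Your factor may not be more stable there, so first blot that tissue beside leaves from two or three high-transcript lines, with matching wild-type samples and your protoplast control. Use spare tillers, as dissection destroys the shoot. If it works, screen all eleven lines in that tissue at the same stage.

If it stays blank, make leaf protoplasts from the transgenic seedlings, treat with 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. Alternatively, vacuum infiltrate cut seedling pieces and incubate for four to six hours. Include wild-type controls. A band that appears only with MG132 points to proteasomal turnover.

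The next possibility is that the protein is simply too dilute in total extract. Prepare nuclei from 1 to 2 g of tissue, checking enrichment with histone H3, or immunoprecipitate with anti-Myc. After an IP, use a light-chain-specific secondary, because heavy chain at 50 kDa can obscure your band.

If these fail, the transcript may be aberrant or poorly translated. Include a no-RT control in the qPCR, then amplify and sequence the full coding region and tag from cDNA.

Keep the lines and score their panicles meanwhile, since a transcription factor can act at levels a blot misses.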